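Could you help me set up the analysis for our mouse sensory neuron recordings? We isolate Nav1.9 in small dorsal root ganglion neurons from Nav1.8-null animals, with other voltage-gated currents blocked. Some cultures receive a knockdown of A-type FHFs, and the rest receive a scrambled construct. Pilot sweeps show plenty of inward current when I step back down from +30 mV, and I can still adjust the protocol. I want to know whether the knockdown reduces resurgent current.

The decision that matters most is when in the sweep you measure. FHF-mediated resurgence in Nav1.9 peaks about 2 ms after repolarization and then decays. Another current builds over tens of milliseconds, persists, and needs no FHF. If you take the maximum of the whole step, that current could hide a successful knockdown. If you subtract the final current, you will underestimate resurgence by however much the slow component grew after the early peak.

1. Hold at −120 mV, pulse to +30 mV for 20 ms, and repolarize for 100 ms to voltages from +10 to −100 mV in 5 mV steps.
2. Overlay normalized traces from both groups and look for an early hump, especially near −85 mV. Knockdown may be incomplete, so Nav1.9 expressed without FHF or with a B-type FHF is a useful additional reference.
3. Fix one window that starts when control tails have largely decayed and ends before the slow rise. A 4 ms start is workable but probably costs about a fifth of the peak at −70 mV, so begin sooner if the tails allow.
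4. Calculate 100 × (largest leak-subtracted inward current in the window)/(peak transient current near −30 mV), with no late-current subtraction. Compare this value between groups.
5. Lengthen repolarization to 1 s to confirm that the hump decays while the slow current remains.
6. Report the final current separately. Plot it against voltage alongside activation(V) × availability(V) × (V − Erev), using each group's own curves, since A-type FHFs can shift availability by about +10 mV. Matching shapes would support window current without proving it.

For a positive control, put 1 mM A-type FHF N-terminal peptide in the pipette. The usual 200 µM Navβ4 peptide fails in wild-type Nav1.9. These timings and voltages apply to the human channel in HEK293 cells at room temperature with internal fluoride, so recheck them in your neurons before fixing the window.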